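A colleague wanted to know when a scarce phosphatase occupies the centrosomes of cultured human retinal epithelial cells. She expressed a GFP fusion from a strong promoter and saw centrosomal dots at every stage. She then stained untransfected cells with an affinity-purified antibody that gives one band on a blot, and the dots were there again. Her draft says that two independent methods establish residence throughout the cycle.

The draft should report both observations and leave native timing open. Excess fusion protein can occupy centrosomes when the native enzyme would not. The antibody could also recognize a permanent centrosomal protein of similar size, which would hide in the same band despite affinity purification. Both errors mimic permanence, so agreement validates neither result.

She should insert mNeonGreen just before the endogenous stop codon, add no promoter to the fusion, and confirm the edit by genomic PCR. If the signal is dim, she should use tandem mNeonGreen, since raising expression would restore the original problem. After checking growth and mitotic duration against the parent line, she should film gently with a red tubulin marker, starting in interphase, and score arrival and departure in each cell. The fraction of positive unsynchronized cells should roughly match the fraction of the cycle occupied.

If a healthy knock-in shows only a brief visit, she should favor it and write "not detectable" for other stages. Cross-reaction would remain a conjecture, which she can test by staining depleted cells.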